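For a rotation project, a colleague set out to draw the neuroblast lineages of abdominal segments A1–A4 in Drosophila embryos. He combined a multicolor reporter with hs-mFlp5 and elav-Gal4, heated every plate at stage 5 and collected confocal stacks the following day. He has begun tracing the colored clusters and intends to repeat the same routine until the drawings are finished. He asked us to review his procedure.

The most important change is to add a later cohort. His schedule assumes that neuroblasts inherit a switched color from the neuroectoderm, but Flybow appears to recombine once they delaminate, often after they have divided once. Repeating stage 5 shocks will leave about a fifth of the lineages poorly sampled, namely NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4. With Flybow 1.1B, we recommend this procedure.

1. Set up two cohorts from one-hour lays at 25°C.
2. Shock one at stages 5–8, around 2.5–3.5 hours after laying, and the other at stage 11, around 6–7 hours. Heat each only once.
3. Begin with sealed agar plates in a 37°C bath for 28 minutes, and tune the exposure until clones can be told apart.
4. Transfer to 14.5°C to limit further switching. Leave early embryos for 16–18 hours and late embryos for 20 hours.
5. Return them to 25°C to brighten the signal, for 5.5 hours and 2 hours respectively.
6. Image living stage 16–17 embryos, with unswitched GFP outlining the cortex and neuropil. Some glia will be labeled by elav-Gal4, and repo-Gal4 can be added to show glia better.
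7. Keep a running table of lineages by cohort. Draw early lineages from the early cohort, since several of their progeny predate the later shock. For scarce lineages, shift the shock toward delamination before screening further.
8. Identify clusters from their location and visible axons, and note omissions against dye-labeled references.

His drawings will often be incomplete. NB1-1 may always lack aCC and pCC, NB1-2 may always lack TB, and NB4-2 will seldom include RP2. Complete drawings require DiI labeling of individual neuroectodermal cells.

The evidence for this timing is limited and indirect, and NB5-5 may elude both windows. His running table will show whether the schedule works in his hands.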